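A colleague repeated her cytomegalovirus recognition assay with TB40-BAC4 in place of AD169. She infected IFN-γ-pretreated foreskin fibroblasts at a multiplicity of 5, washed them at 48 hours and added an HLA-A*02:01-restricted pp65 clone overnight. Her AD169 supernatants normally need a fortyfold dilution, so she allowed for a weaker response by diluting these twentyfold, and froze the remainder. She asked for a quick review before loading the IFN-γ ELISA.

She should thaw the remainder and load it undiluted, keeping dilutions for positive controls. Her adjustment assumes that about half the response survives, yet this schedule can leave only background. At twentyfold dilution, weak and absent responses would look alike.

AD169 probably escapes suppression because it delivers exceptional amounts of pp65. With TB40-BAC4's smaller supply, US11 appears sufficient without US2, US3 or US6, and pretreatment is no guarantee of rescue.

Her next run needs uninfected, peptide-loaded and AD169 controls in one line carrying A*02:01 and C*07:02, plus a C*07:02-restricted IE-1 clone on the same infected cells. She should calculate (infected − uninfected) / (peptide-loaded − uninfected). A pp65 value around zero with working peptide and HLA-C controls indicates poor presentation. If both clones respond to peptide alone, she should verify infection by IE-1 staining.

Other laboratories do obtain pp65 responses to clinical-like strains, including in continuous co-culture with engineered effectors. Given that mixed picture, she should test timing, dose and effectors independently with one stock before generalizing.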